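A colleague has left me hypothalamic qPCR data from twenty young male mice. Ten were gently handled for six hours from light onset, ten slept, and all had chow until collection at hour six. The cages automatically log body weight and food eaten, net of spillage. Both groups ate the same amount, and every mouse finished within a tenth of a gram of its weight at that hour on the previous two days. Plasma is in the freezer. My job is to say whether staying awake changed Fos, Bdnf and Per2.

Before comparing two groups in this tissue, I should ask whether they differed in energy balance as well as sleep. That happens when mice kept awake run a deficit, sometimes shedding around 5% of their weight beside a full feeder, or when they eat much more than the sleepers. Falling weight would call for a fasted group allowed to sleep, or supplemental food during handling, since pair-feeding would leave the deficit in place. Extra eating would call for matched rations or no food for either group, with weight still checked.

The cage logs answer both concerns. Intake was equal after spillage, and each animal held its own usual weight for that time of day. Equal intake alone would not have reassured me, but a 5% loss in a 25 g mouse exceeds a gram and would have been obvious. There is no loss for a fasted group to match and no extra meal to account for. The ordinary two-group comparison is right, so I'll get on with it.

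1. I'll inspect melt curves, negative controls and technical replicates, and confirm that primer efficiencies are close to 100%.
2. I'll check that the reference genes are steady across groups, then subtract their mean Ct from each target's Ct to get ΔCt for each mouse.
3. I'll compare ΔCt between groups with Welch's t-test, treating the mouse as the unit and applying Holm's correction for three genes.
4. I'll subtract the control mean from the handled mean to get ΔΔCt, and report fold changes as 2^(−ΔΔCt) with confidence intervals.
5. I'll measure corticosterone in the stored plasma and state that handling stress is not separately controlled.

The write-up will describe the effects of sleep deprivation by gentle handling, with one sentence giving intake and weight. Those responses vary between laboratories, so anyone repeating this should check their own cage records.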